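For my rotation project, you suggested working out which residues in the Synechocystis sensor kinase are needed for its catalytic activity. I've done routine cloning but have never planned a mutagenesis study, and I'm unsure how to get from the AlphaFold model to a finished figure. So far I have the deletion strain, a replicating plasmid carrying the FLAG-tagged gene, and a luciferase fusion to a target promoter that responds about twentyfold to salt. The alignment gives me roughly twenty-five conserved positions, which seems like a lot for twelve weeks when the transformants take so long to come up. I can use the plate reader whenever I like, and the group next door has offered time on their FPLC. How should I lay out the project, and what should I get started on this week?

I'd cut the list to about eight positions, build them in parallel, and test each by both complementation and autophosphorylation. A weakened kinase can still drive a full reporter response, so the reporter alone can miss important residues. Compare the model with a nucleotide-bound kinase structure, and pick the phosphoacceptor histidine, its acidic neighbour, the magnesium-binding N box asparagine, the G1 aspartate, a G2 glycine and a few conserved residues facing the active site. Skip buried hydrophobics, which mostly report on folding. Use alanine substitutions, with the histidine mutant as your inactive control.

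This week, order primers, start recipient cultures and an E. coli expression construct, and introduce the wild-type plasmid and empty vector into the deletion strain carrying the reporter. Complementation depends on the tagged gene restoring the salt response, so check that first, along with antibiotic marker compatibility.

Spend weeks two and three on mutagenesis of both constructs and whole-plasmid sequencing. If the vector amplifies poorly, mutate the insert and reassemble by Gibson. Conjugate or electroporate everything together, allowing until week seven for colonies and restreaking, and keep three clones each. In weeks eight to ten, measure luminescence per OD730 with and without salt, and run FLAG blots to distinguish inactive protein from missing protein. That leaves two weeks for repeats and writing.

While colonies grow, express the His-tagged cytoplasmic region in E. coli and purify it on nickel resin, using the FPLC for gel filtration. Get wild-type autophosphorylation working with radiolabelled ATP or Phos-tag gels, then compare the mutants' rates per amount of protein in triplicate. Stay in the linear range, since late endpoints also hide defects. If the construct includes a receiver domain, change its phosphoaccepting aspartate to alanine in all the purified proteins. Don't boil the samples, because phosphohistidine is labile. If the protein is insoluble, try an MBP fusion at 18 C. If time runs short, prioritise mutants with normal reporter output, and label any you can't assay "kinase contribution undetermined".

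Sketch the figure now, with panels for the residues on the model, reporter activity, the blot and autophosphorylation.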